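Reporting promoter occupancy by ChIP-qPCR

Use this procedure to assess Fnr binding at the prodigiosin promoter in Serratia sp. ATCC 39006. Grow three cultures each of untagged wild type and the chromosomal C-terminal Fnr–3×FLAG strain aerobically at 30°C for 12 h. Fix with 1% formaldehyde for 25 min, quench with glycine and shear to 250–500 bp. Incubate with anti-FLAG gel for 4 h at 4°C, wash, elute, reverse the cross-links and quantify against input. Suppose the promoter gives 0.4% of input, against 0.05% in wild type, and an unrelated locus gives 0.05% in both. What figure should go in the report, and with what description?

Report an eightfold enrichment of the prodigiosin promoter in the Fnr–3×FLAG strain over untagged wild type (0.4% versus 0.05% of input), and describe it as evidence that Fnr occupies this promoter region in vivo under the growth conditions used.

The untagged strain measures how much promoter DNA the gel recovers without a FLAG target. The unrelated locus gives that same background in both strains, so the tagged sample is not simply carrying more DNA of every kind. Normalising to this locus leaves the figure at eight. Calculate enrichment for each of the three cultures, and give the mean and spread alongside the percent-input values.

A C-terminal tag could in principle disturb Fnr, but to mislead here it would have to create a preference for this promoter that the native protein lacks. A short, hydrophilic tag supplies no DNA sequence recognition, and expression from the chromosome avoids plasmid-driven overproduction. Impaired folding or dimerisation would be expected to weaken the signal, so the tag gives no good reason to doubt this selective enrichment.

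The figure measures relative recovery of fragments a few hundred base pairs long, rather than the fraction of promoters bound. Suitable wording is: "Fnr–3×FLAG was associated with the prodigiosin promoter region after 12 h of aerobic culture at 30°C, with eightfold enrichment over the untagged control and no enrichment at an unrelated locus (n = 3)."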